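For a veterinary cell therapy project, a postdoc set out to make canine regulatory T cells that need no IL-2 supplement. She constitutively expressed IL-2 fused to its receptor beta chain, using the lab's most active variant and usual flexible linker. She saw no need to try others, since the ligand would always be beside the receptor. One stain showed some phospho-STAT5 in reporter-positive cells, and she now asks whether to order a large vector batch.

The order should wait. Proximity promotes binding, but says little about how long receptors remain able to signal. A potent ligand can make a fusion that leaves cells effectively starved, even when an attenuated version would sustain them. One positive stain cannot exclude this. Support for the reversal is thin and comes from mice, so she must compare constructs in dog cells.

She should add substantially weaker variants and combine each ligand with several glycine-serine and CD25-derived linkers that cover the modeled gap. After cytokine withdrawal, she should read phospho-STAT5 at the onset of expression and near day three, including fed controls, starved controls and untransduced cells sharing the wells.

The deciding number is the reporter-positive fraction on day five divided by that on day one. A ratio clearly above one, backed by Bcl-2 and dye dilution, indicates useful support. Feedback-gene expression and surface versus total fusion staining can help explain failures. She can scale up once the winner also retains native cytokine responses and its expression is confined to regulatory cells.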